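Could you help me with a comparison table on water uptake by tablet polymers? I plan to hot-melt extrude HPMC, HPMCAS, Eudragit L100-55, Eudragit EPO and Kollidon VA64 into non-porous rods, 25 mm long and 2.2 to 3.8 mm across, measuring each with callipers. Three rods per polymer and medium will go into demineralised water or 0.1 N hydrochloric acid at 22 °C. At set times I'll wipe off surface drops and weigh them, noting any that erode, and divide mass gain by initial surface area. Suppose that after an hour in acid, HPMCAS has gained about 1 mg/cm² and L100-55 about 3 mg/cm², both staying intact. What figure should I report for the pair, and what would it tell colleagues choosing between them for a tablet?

If I imagine this table misleading someone despite tidy weighings and intact rods, I first suspect the wiping. A 3 mm rod has about 2.5 cm² of surface, so the gains are roughly 2.5 and 7.5 mg. A residual film of a few micrometres adds a few tenths of a mg/cm². That could shift the ratio noticeably, but hardly erase the gap, and a quick dip and wipe would measure it. The differing diameters matter little while penetration is shallow.

Next I wonder about extrusion. L100-55 is difficult to process unplasticised and can form anhydrides when overheated, while any plasticiser alters uptake. I would record temperatures and additives, but I have no grounds to attribute a threefold difference to damage.

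The step that no rod measurement can check is the move from rod to tablet. These gains are only about 1% and 3.5% of rod mass, and reflect water diffusing into dense polymer. A compact with 15% porosity could hold roughly 15% of its dry mass in its pores alone, and wetted pores expose particles throughout its interior. Uptake then depends on wetting, particle size, compaction and whether swelling seals or opens the pores. Those effects can easily exceed the gap between your rods, and need not favour the same polymer, so this is the likeliest route to a wrong choice.

I would report about 1 mg/cm² for HPMCAS and 3 mg/cm² for L100-55, labelled as uptake by non-porous extrudates after one hour in 0.1 N HCl at 22 °C. The roughly threefold ratio belongs to those conditions. It tells colleagues that both dense materials stay intact and absorb little acid, but it does not establish the ratio, or even the order, for tablets. For that choice, I would measure uptake and disintegration at 37 °C on compacts of matched porosity, or on coated tablets if a coating is intended.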